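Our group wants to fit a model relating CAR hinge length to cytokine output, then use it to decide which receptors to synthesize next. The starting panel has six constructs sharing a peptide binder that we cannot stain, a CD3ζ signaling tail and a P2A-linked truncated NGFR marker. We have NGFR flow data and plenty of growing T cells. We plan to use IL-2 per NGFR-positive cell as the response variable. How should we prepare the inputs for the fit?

Work forward from how a well produces IL-2. With N cells, a transduced fraction f and an average output r per transduced cell, the background-subtracted yield is Y = N × f × r. Dividing by N × f recovers r.

However, r depends on both the hinge and the amount of CAR per cell, c. NGFR does not determine c, because proteins made from one transcript need not both persist. A single panel member can be strongly NGFR-positive and nearly devoid of CAR. Your model would read that as a bad hinge length and steer the next designs away from it. There is too little evidence to predict which constructs will fail, so estimate c for all six before normalizing.

Every receptor shares CD3ζ, and a western blot separates it from the native chain by size. Its band intensity B scales with cells loaded × f × c, while a loading-control band L scales with cells loaded. Therefore, approximately:

c ∝ B / (L × f).

To obtain these terms:

1. Measure f around day five, and lyse about five million washed cells per construct. Include untransduced cells from that donor and, where available, a proven CAR and marker-free versions.
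2. Resolve equal protein on a reducing gel and probe for cytoplasmic CD3ζ, beginning near 0.2 µg/mL. Measure GAPDH as L with a separate antibody species and fluorescence channel, since the bands may overlap.
3. Confirm native CD3ζ near 16 kDa. Locate the transduction-specific band at 0.11 kDa per residue plus glycosylation. A much larger product may be an uncleaved NGFR fusion.
4. Apply the formula to unsaturated bands. It estimates total protein, leaves surface display unproven, and has no validated cutoff.

For constructs with comparable c, equalize f using untransduced cells, plate by NGFR-positive counts and fit the responses. Flag substantially different constructs as confounded. Keep any with barely detectable CAR out of the fit, since raising N cannot restore c. Sequence those plasmids and test them without the marker cassette. If expression and function return, move the panel into one shared format and verify it again before fitting.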